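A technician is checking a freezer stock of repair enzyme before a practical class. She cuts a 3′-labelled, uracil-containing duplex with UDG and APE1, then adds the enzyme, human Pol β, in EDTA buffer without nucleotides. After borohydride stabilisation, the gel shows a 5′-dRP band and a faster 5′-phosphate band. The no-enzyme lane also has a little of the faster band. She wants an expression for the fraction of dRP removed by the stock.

A raw product fraction would credit the enzyme with spontaneous dRP loss. Each release moves one label from substrate S to product P, so f = P/(P + S). If the blank gives f₀, then 1 − f₀ would otherwise have survived, and enzymatic release is (f − f₀)/(1 − f₀).

Omitting metal and nucleotide hides activity when an enzyme must first fill the one-nucleotide gap, as *Bacillus subtilis* LigD must. This stock is Pol β, which acts on the gap directly. Her buffer is appropriate, and she can apply the formula as it stands.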